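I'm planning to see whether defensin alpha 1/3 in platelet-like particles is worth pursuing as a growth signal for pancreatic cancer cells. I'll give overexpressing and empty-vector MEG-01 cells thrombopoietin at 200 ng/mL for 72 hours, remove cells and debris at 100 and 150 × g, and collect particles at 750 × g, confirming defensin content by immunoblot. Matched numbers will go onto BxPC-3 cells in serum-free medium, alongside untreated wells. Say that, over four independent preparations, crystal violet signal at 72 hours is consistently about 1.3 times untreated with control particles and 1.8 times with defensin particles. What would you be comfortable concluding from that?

The slow spins remove most intact MEG-01 cells, while the 750 × g spin collects larger particles and leaves most free defensin, small vesicles and thrombopoietin behind. The immunoblot establishes that defensin reaches the pellet, although it may include the precursor.

Particles or stray MEG-01 cells could then stick in the wells and take up crystal violet. To explain the result, however, the extra material retained in the defensin wells would have to equal half the stain of an untreated culture. Small, mostly anucleate particles, added in matched numbers and washed, are unlikely to contribute that much. Particle-only wells would give a simple estimate of background.

MEG-01 particles might also behave differently from blood platelets. That limits extrapolation to patients, but both arms share the same source, so it cannot by itself explain their difference or undermine a decision to continue.

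Finally, the dye reports attached biomass. In serum-free medium, better survival or attachment could contribute substantially alongside division. This affects the description of the benefit, though any of these would merit investigation.

It is reasonable to conclude that particles from defensin-overexpressing cells support about 40% more BxPC-3 biomass than control particles (1.8/1.3), and that the lead is worth pursuing. Cell counts with EdU and a death marker would separate proliferation from survival. Defensin neutralisation or peptide add-back would test whether defensin itself is responsible, before moving to donor platelets.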